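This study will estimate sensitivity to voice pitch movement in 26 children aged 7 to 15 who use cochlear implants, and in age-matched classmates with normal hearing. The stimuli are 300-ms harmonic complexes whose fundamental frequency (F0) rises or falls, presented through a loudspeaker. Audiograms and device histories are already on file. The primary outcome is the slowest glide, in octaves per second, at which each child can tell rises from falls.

We will avoid up/down labeling because listeners answer partly by pitch height, even with F0 roved, and may call steep falls "up". Each trial will instead present a reference of random direction, followed by its copy and reversal in random order. Children will pick the one that differs. All three will span base to base × 2^(rate × 0.3), with bases drawn from 100–150 Hz and levels roved ±3 dB.

After practice at 11 octaves/s, we will shuffle rates doubling from 0.17 to 11, with ten trials per rate and direction, then shift the range to bracket each child's transition. Implant users should need steep sweeps, with thresholds around 2.5 octaves/s.

Rising and falling targets will receive separate trial-weighted Weibull fits against log rate. Gaussian priors will be loose (floor 50 ± 10%, lapses 0 ± 30%), because children often plateau well below perfect. For the same reason, threshold will be set low, at d′ = z(P_rising) + z(P_falling) = 0.77, where z is the inverse normal. Curves that never cross will be reported as unmeasurable.

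Evidence for these settings is limited, so we will inspect each direction's accuracy against base F0 and rate.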